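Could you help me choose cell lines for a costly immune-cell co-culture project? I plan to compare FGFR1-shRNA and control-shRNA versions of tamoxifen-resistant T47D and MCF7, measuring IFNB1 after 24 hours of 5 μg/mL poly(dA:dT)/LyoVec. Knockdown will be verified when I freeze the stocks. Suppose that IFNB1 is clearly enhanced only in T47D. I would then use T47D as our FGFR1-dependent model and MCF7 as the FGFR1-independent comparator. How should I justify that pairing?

That result would not qualify MCF7 as an independent comparator. Your treatment fully restores hairpin-silenced FGFR1 mRNA in resistant MCF7 and partly restores it in resistant T47D. Control-shRNA cells keep their usual level, and a test of the stocks will miss the change.

Before assigning roles, assay FGFR1 in the RNA you harvest for IFNB1. For each line, include both hairpins with and without stimulation, and express knockdown FGFR1 as a percentage of the equally treated control. Where that percentage rises after stimulation, blot for FGFR1 across the 24 hours, adding a LyoVec-only group. If protein reappears, a knockout or acute inhibitor is the first alternative to try.

Don't assume the opposite conclusion either, since it is unproven that the returning mRNA accounts for a weak IFNB1 effect in MCF7. Knockdown does clearly raise stimulated STING1 in that line.

Take T47D forward on a clear enhancement. List MCF7 as unresolved, and hold its comparator budget until you have tested it with FGFR1 absent or inhibited throughout the response.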